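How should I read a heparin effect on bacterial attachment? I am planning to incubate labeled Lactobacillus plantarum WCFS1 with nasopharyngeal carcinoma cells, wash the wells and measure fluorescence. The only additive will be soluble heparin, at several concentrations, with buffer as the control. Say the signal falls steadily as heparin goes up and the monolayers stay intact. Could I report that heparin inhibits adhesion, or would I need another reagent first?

Yes, you could report that as it stands.

There is a trap with this strain, but it involves adding a purified adhesin. Its oligopeptide-binding protein Lp_0018, supplied at full length, sticks to the bacteria and to carcinoma cells at once, so the intended blocker multiplies attachment. Anyone competing with that protein needs its substrate-binding domain alone, which no longer sticks to bacteria.

Your only additive is heparin, and in your scenario attachment goes down as you add more. You have supplied no adhesin to link the two partners, and there is no increase to explain.

Analyze the plate in the normal way. Subtract the background from wells containing cells but no bacteria, divide each heparin value by the buffer value, and plot that fraction against concentration across independent repeats. The decline would fit attachment through heparan sulfate on the cells, though it would not by itself identify the receptor or the bacterial protein involved. Keep your design, and describe such a curve as dose-dependent inhibition of adhesion by heparin.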